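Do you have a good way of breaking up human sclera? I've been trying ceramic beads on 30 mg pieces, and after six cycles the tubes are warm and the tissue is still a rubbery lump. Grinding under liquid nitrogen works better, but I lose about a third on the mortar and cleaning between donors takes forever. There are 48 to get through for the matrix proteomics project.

I'd cut it on a cryostat. Wet sclera is too tough for ceramic beads, but thin sections extract well with little loss.

- Freeze each piece onto the chuck with a drop of water, avoiding OCT because its polymers interfere with MS.
- Cut the whole piece at 10 to 20 µm and collect into a pre-weighed tube. Chill the tube and forceps in the chamber so the curls don't melt and stick.
- Move to fresh blade and wipe the stage with ethanol between donors. Allow about ten minutes each, in randomised batches.
- Add 10 to 20 volumes of extraction buffer, such as 4 M guanidine HCl with protease inhibitors, and rotate for 24 to 48 hours at 4 °C.

If you can borrow a Covaris cryoPREP, it's quicker, and each sample is crushed frozen in its own disposable bag. Otherwise, mince to 1 mm and mill dry with steel balls in cryo-rated tubes, using 30 second bursts and recooling in liquid nitrogen between them. Ordinary tubes can crack.

Expect an insoluble pellet with any method, as adult scleral collagen is heavily cross-linked. Digest and analyse that too, using hydroxylamine before trypsin if it resists, because it holds much of your matrix. Pig sclera is good for practising before you commit donor tissue.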